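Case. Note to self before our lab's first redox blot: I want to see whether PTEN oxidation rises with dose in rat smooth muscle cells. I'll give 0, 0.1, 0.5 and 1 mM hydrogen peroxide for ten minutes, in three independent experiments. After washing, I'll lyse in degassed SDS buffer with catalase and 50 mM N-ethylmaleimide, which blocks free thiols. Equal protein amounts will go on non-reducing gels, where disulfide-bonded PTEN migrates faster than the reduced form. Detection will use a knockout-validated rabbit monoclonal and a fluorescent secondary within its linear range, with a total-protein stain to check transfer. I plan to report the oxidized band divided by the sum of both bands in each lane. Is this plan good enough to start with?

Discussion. The main question is whether anything other than the peroxide treatment could move PTEN between the two bands. Oxidation during lysis is the first candidate, since residual peroxide or air could create disulfides after the cells are broken. Washing, catalase and degassing limit that exposure, while SDS unfolds the protein so that 50 mM N-ethylmaleimide can rapidly cap its free cysteines. Catalase will not last long in SDS, but the protection rests mainly on washing and alkylation. The untreated lane will also reveal any substantial background.

The reverse error would be loss of the disulfide before detection. Denaturation and alkylation disable the cellular reducing systems, and the gels are non-reducing, so the plan already closes that route.

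Measurement could also distort the trend. A knockout-validated antibody makes an unrelated band unlikely, and fluorescence within the linear range allows the two signals to be added. Because both come from the same lane, loading differences largely cancel. The antibody might recognize the two forms somewhat unequally, but a constant preference would change the apparent percentages without changing their order across doses. That does not threaten the question being asked.

Finally, the treatment itself could miss the responsive range, or drive the catalytic cysteine to higher oxidation states that do not give the faster band. It is known for PTEN specifically that this cysteine readily forms a disulfide with a nearby partner, and that brief exposures in this concentration range commonly produce the shift. Heavy overoxidation is therefore an unlikely explanation for any trend here. Cells consume peroxide, so the lowest dose may do little, but a tenfold range with a zero control can accommodate that. Three independent experiments will show whether the pattern repeats.

None of these objections exposes a gap that needs fixing before the first blot. The oxidized fraction will probably rise with dose, perhaps flattening toward 1 mM, and confidence that the design can detect a substantial rise is high. The plan is good enough to start as written.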